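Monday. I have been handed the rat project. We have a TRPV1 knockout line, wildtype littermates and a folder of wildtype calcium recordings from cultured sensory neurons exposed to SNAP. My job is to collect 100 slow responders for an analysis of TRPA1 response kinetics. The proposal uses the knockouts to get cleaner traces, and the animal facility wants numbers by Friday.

A knockout's responses reflect both the missing channel and whatever that channel was maintaining. In mouse cultures, losing TRPV1 can push slow TRPA1 responses to SNAP down to background, while acute block mostly preserves them and mustard oil remains effective. Support for this is slim, labs disagree, and lidocaine and hemin show no such collapse. I need to check rats myself.

My budget is 100/p neurons. A rate of one in four means 400, but one in a hundred means 10,000, and those responders might all be background.

So I will request pilot animals only. I'll apply SNAP for five minutes and measure the frequency and amplitude of responses starting after roughly a minute. Separate wildtype dishes will get 1 µM BCTC or 100 µM AP-18 from three minutes beforehand, once I have confirmed that both work in rat cells.

If deletion removes what BCTC spares, I'll suspect weakened TRPA1 and attempt rescue with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes, including untreated and TRPA1-blocked controls. Wildtype cells under BCTC may then be my better source of traces.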